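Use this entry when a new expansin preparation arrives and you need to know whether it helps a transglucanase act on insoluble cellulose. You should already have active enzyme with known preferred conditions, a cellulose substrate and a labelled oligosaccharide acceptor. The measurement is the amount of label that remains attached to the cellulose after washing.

1. Select pH values below, at and above the enzyme's optimum, including the physiological value, because enhancement can be absent at the optimum itself. For hetero-trans-β-glucanase, use 4.5, 5.5 (its optimum), 6.0 and 6.8.
2. Run triplicates with and without expansin at every value, since the baseline also changes.
3. Measure pH in complete mock mixtures, as storage buffers move it.
4. Record blank-corrected rate differences alongside ratios, because slow controls inflate ratios.
5. Rescan each new preparation. The expansin EXLX1 tends to help this enzyme most near 4.5, but the evidence is too narrow to generalise.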